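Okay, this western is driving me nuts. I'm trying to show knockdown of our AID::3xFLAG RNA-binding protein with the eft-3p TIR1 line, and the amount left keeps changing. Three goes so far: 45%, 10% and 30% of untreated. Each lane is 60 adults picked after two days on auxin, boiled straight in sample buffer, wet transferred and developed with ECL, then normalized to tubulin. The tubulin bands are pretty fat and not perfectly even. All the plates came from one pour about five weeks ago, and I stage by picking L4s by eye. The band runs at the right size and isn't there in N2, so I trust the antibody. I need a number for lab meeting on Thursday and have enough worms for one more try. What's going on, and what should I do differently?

I suspect the quantification, because fat tubulin bands on ECL are probably saturated and can't correct for loading. Aging auxin plates and uneven staging come next.

1. Re-expose the existing blots briefly, if possible. If the numbers converge, it was detection.
2. Use fresh auxin plates, kept dark, and closely matched L4s. If time is short, top up existing plates with fresh auxin.
3. Collect three samples per condition, load about 15 to 20 worms' worth, and save the rest for a rerun.
4. Include untreated lysate at 100, 50, 25 and 12.5% as a standard curve, and normalize to total protein.

Residual signal may come from germline and embryos. This driver can spare or deplete germline protein, and labs differ on this, so call your number whole-animal knockdown and check by FLAG staining of gonads later. If the rerun fails, report roughly 55 to 90% knockdown as preliminary.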